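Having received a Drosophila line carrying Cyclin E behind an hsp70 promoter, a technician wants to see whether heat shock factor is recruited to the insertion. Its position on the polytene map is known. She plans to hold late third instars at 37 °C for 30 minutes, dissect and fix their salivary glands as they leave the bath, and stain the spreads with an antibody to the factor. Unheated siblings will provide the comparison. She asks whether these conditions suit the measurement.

Keep the ordinary 37 °C shock and fix the glands as planned. The choice follows from how the signal forms.

Heat activates heat shock factor, which binds hsp70 promoters within minutes. Fixation preserves that binding. Staining at the insertion therefore reflects promoter occupancy at the end of heating, and 37 °C is a dependable way to make occupancy high.

Using this line to start a synchronized S phase involves further events. Cells must recover, respond to Cyclin E and begin replication. After 37 °C they reach that point late and at different times, probably because general transcription resumes unevenly. For that purpose, one would give larvae near pupation 30 minutes at 35 °C and dissect 70–90 minutes later.

Here, however, the glands are fixed straight from the bath. With no recovery interval, differences in recovery cannot contribute to the signal, and there is no reason to lower the temperature.

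Compare the insertion site in heated and unheated siblings under identical imaging settings. Use the native hsp70 loci at 87A and 87C as positive controls, and work quickly, since binding declines once larvae cool.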